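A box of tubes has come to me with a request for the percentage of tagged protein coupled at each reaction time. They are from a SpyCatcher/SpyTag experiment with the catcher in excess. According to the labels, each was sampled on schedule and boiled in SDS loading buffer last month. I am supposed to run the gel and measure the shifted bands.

Taking these bands at face value could overstate how much had coupled at each time. Boiled samples can apparently keep forming conjugate, perhaps because SpyCatcher partly refolds, and even sharp bands won't tell me when it formed. The evidence is too sparse to support a correction, so I will label these values as upper bounds. Then I will repeat the reactions with a gel ready, heat in SDS buffer at 95 °C for five minutes, and run them straight away. I will trust storage only after stored aliquots match a freshly run one.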